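It is easy to assume that the stiffest peptide gel will polymerise best under light. Yet acidifying diacetylene-bearing peptides to force their assembly can give less polymer than leaving them as a runny, neutral solution, probably because the reaction needs a particular packing. An early sign of progress can keep improving after final performance has begun to fall.

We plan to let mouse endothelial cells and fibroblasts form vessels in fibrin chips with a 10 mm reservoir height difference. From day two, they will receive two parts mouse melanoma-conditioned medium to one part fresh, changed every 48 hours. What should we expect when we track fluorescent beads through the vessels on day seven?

This plan also drives assembly hard while depending on a particular architecture, which heavy driving can disrupt. Conditioned medium takes the place of acid, vessel enlargement that of stiffness, and bead transit that of polymerisation. Suspect striking vessels with poor flow, easily mistaken for an inevitable effect of melanoma.

With medium from one colorectal line, one-third gives tortuous, perfusable networks, whereas half or more perfuses unreliably despite higher tumour-associated marker expression. That limit is qualitative and may differ for these cells, so check it:

1. Compare one-sixth and one-third conditioned medium with the planned dose, all from 48 hours. Include matched cell-free medium controls.
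2. Withdraw supplemental VEGF and FGF after 24 hours as the starting schedule.
3. Keep both factors in a duplicate set, since unconditioned networks can perfuse with them.
4. On day seven, choose a condition that alters vessel shape, keeps the gel attached and reliably lets 70 kDa dextran through.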